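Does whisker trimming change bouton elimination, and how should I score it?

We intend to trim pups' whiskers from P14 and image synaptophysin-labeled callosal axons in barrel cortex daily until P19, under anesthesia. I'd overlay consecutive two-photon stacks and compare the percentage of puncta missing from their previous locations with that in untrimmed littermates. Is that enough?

Not yet. Some puncta at this age move, split or merge within minutes, and even big ones travel, so a vacated location needn't mean elimination.

In both groups at P14 and P19, take stacks every 30 seconds for 30 minutes. Score the first against the last, then watch whether the "lost" puncta merely moved or merged. Use daily overlays only if false turnover is negligible here and over several hours.

Failing that, or without movies, average count/volume in three-day bins and compare 100 × (later − earlier)/earlier between groups, calling it net density change.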